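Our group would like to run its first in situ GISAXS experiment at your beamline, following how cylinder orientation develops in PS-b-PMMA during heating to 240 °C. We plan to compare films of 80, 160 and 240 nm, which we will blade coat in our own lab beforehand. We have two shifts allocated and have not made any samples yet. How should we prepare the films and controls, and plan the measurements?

Plan on one heating run per thickness plus repeats, and rehearse the full thermal program at home, checking the results by SEM or AFM.

- Use silicon with one batch of neutral brush or mat, cut to suit the stage, typically 10 to 20 mm square.
- Start with 2 to 4 wt% polymer in toluene and calibrate thickness against blade speed. Record drying times and make each thickness in a single pass. Stacked coats of the same polymer can end up oriented differently, apparently because each orders before the boundary heals, which would confound your thickness series.
- Bring at least four unannealed pieces per thickness, with thick edges cleaved off. Add a preannealed piece of each, a substrate with only the neutral layer, and a film on bare oxide as a parallel orientation control.
- Measure below and above the polymer's critical angle to compare surface and interior, roughly 0.08° and 0.15° at 12 keV.
- Heat under nitrogen or vacuum at 10 to 20 °C/min, hold at 240 °C for 30 minutes, and start with 1 second exposures every 15 seconds. Realign as the stage expands.
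- Test for beam damage first and move to fresh spots regularly, because PMMA degrades readily. Finish each run on an unexposed area.

If 240 nm needs two passes, add a 160 nm control made from two 80 nm coats to help separate layering from thickness.

Allow two hours for setup and 90 minutes per run, including cooling. Cover all three thicknesses in shift one, leaving shift two for repeats and a second ramp rate. Please confirm the stage, atmosphere and energy with us before cutting wafers.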